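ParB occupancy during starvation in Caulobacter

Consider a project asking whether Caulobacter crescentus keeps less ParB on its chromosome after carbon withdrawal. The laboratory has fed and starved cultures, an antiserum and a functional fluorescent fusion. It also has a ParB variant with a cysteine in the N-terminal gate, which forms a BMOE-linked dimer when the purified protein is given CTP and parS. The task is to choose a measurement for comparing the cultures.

A conformation needed for loading may not persist afterwards. In Bacillus subtilis, ParB forms bright foci yet barely cross-links at its gate, apparently because much of the localized protein is open. Hydrolysis mutants cross-link strongly but also close off DNA. Other homologs need separate testing, so success with purified Caulobacter protein does not validate a cellular loading assay.

Measure association directly, keeping hydrolysis intact. Perform anti-ParB ChIP-qPCR on both cultures and calculate recovery relative to input at the parS cluster, its flanks and a distant locus. Deleting parS is not a straightforward control in Caulobacter, where the system is essential, so use the distant locus and a mock precipitation to estimate background.

For totals, integrate background-subtracted ChIP-seq signal over the complete enriched region, ideally with a spike-in. Choose windows from the profiles, because altered spreading changes peak height. Report relative occupancy and check the fraction of fluorescence in foci.

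To learn how this homolog's gate behaves, cross-link parallel samples and compare them with the ChIP results. A faint dimer alongside strong enrichment would rule it out as a measure of the amount bound.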